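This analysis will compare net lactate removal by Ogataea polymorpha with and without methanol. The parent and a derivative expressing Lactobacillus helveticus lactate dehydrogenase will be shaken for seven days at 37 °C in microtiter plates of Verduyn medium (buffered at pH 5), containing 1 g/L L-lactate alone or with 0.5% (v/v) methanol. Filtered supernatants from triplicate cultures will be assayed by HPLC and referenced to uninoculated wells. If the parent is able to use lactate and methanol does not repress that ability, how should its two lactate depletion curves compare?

Lactate should fall well below the uninoculated controls in both parent cultures, following broadly similar curves. Depletion may be somewhat faster with methanol if it supports extra biomass. Uptake could be hidden if the substrate were too dilute for the transporter, but 1 g/L is about 11 mM, whereas yeast lactate carriers typically half-saturate at roughly 1 mM or less. At pH 5, about 7% is also undissociated acid, which can enter by diffusion, and seven days allows ample time for a loss that HPLC will readily detect. Concentration is therefore no obstacle, and clear depletion in both conditions will be read as native lactate use that persists with methanol.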